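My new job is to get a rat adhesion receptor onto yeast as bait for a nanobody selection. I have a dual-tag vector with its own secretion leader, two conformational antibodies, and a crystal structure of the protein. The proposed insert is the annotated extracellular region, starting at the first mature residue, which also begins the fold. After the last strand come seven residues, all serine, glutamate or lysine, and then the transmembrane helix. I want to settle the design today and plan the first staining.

Yeast display signals depend on the whole fusion reaching the surface, so one exposed hydrophobic segment can lower both tags and nearly wipe out conformational binding. That is a concern when an insert retains its native signal peptide or carries a hydrophobic stretch between the fold and the membrane. In those cases I would compare trimmed versions before judging the protein.

Here the insert begins with the mature fold, and the seven trailing residues are all polar or charged. There is no suspect segment to remove, so I will clone the annotated region as proposed.

I will induce three independent cultures, set voltages with our usual positive control, and record the N-terminal tag for total display and the C-terminal tag for full-length display. Both antibodies will report on folding. To verify that, I will heat aliquots for ten minutes at about 45 to 75 °C, cool them, and look for falling binding.

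If display and binding are good, the selection can start. If only binding is weak, I will investigate the stability of the fold.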